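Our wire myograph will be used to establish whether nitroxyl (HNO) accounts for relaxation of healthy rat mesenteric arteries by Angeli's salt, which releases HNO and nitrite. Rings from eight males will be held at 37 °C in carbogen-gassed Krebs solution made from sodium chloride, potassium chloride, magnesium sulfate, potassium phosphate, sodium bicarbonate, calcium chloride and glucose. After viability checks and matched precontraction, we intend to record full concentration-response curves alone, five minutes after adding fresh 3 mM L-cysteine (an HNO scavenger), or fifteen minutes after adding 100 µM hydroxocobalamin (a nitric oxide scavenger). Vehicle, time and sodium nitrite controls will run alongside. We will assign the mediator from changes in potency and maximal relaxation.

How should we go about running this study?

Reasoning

Angeli's salt decomposes with a half-life of a few minutes at 37 °C, giving roughly one nitrite per HNO. Could nitrite explain the relaxation? In well-oxygenated arteries it generally needs far higher concentrations than Angeli's salt does, and the sodium nitrite control measures any contribution. I can set that aside.

How cleanly do the scavengers separate the mediators? Cysteine at 3 mM is in three-hundredfold excess over even 10 µM donor, so modest oxidation after fresh addition leaves plenty. Hydroxocobalamin can react with some HNO, which makes a small shift ambiguous, but that alone should not obscure a strong contrast between the two treatments.

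Does the released HNO remain HNO until it reaches the tissue? Losing one electron and a proton turns it into nitric oxide, and copper(II) readily drives that conversion. The recipe lists no copper, but ordinary salts and water carry traces, and there is no chelator. Roughly twelve grams of solids per liter containing just half a part per million would supply about 0.1 µM copper, comparable to active donor concentrations. Would it soon be used up? Carbogen is 95% oxygen, which reoxidizes the reduced metal and lets it work repeatedly. Nitric oxide relaxes arteries at nanomolar concentrations, so even partial conversion could matter.

Would the controls reveal this? Vehicle, time and nitrite baths contain no HNO, so all would look normal. Hydroxocobalamin could then inhibit relaxation because the buffer had generated nitric oxide. Cysteine would both trap the precursor and bind copper, further confusing the comparison. The apparent mediator would partly reflect reagent contamination.

I am sure of the chemistry, though less sure of its extent in these baths. I would run the study with about 25 µM EDTA in all the Krebs solution, from equilibration onward and including every control. That greatly exceeds the likely copper while binding only around one percent of the calcium. With that addition, record the curves and compare potency and maximal relaxation as intended.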